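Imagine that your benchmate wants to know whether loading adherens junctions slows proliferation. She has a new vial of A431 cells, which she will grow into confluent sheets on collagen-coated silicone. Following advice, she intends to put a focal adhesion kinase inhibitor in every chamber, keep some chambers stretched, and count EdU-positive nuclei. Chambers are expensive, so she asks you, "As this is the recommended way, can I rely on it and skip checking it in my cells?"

Tell her no. Labs get different results with this experiment, and she needs to see how her own cells behave.

The advice has a good basis. Stretch confluent A431 cells and you see no clear change in proliferation. Stretch them with that kinase, FAK, inhibited and you see a drop that requires adherens junctions. Why? Probably because stretch also switches on FAK, which encourages growth and would cancel the inhibition. So untreated cultures alone could mislead her. But with drug in every chamber, she can't tell whether it has uncovered anything.

Here is what she should set up. She needs a static and stretched pair in vehicle, beside another pair in 10 micromolar PF-573228. Both drug chambers get it two hours ahead and stay in it to the end. She holds a 20 percent uniaxial stretch for six hours, adds 10 micromolar EdU, and holds for another two. She also blots companion cultures for FAK phosphorylated at tyrosine 925, looking for a rise with stretch that the drug abolishes.

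Now she divides each stretched EdU-positive fraction by that of its own static partner. Is the rise blocked, and the ratio smaller with drug? That fits masking, though she may be seeing only part of the junctional effect. Are the ratios alike despite the blockade? Then the drug has exposed nothing more. Have the sheets peeled, or the static cells all but stopped labeling? Then she has no answer yet.

A drop calls for two further tests. She blocks FAK by another route, in case this compound simply sensitizes cells to stretch. And, with the inhibitor still present, she compares static and stretched cultures after α-catenin or control knockdown. A junctional drop should vanish without α-catenin, although an incomplete knockdown can leave enough junctions to sustain it.

So have her order the extra chambers, and put the vehicle pair in her very first run.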